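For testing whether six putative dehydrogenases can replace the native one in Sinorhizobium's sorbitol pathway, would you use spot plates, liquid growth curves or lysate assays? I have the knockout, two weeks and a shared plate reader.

I'd use spot plates, then run growth curves only on the candidates that rescue. Plates test replacement directly, fit all six with controls, and reveal weak growth without tying up the reader for days.

Express the candidates from the same vector, promoter and ribosome binding site. Include the knockout with empty vector, the knockout with the native gene in that vector, and wild type with empty vector. The native gene matters most, because negatives mean little if it fails to rescue. If the constructs aren't in the knockout yet, start now, as mating and purifying transconjugants will take most of the first week.

Grow two or three independent transconjugants of each in TY with antibiotic, wash twice in carbon-free medium, and adjust to OD 0.1. Spot 5 µl of five tenfold dilutions on minimal agar with 0.2% sorbitol, with glucose or succinate as a viability control, and with no carbon. Add a 1% sorbitol plate too, since a candidate with poor affinity may only rescue with more substrate. Use ammonium as the nitrogen source, since glutamate also supplies carbon, and remember biotin, cobalt and any inducer. Incubate at 30°C and photograph from day three to day seven, keeping the plates bagged for late growers. Judge by single colonies in the dilute spots, because Sinorhizobium can make a convincing patch on stored PHB and agar impurities. If the knockout itself grows a little through overlapping polyol dehydrogenases, compare colony sizes against the empty vector.

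Book the reader now for one 48 to 72 hour run late in week two. Curves are better for ranking rescuers or resolving partial rescue over a leaky background. Start washed cells at OD 0.02 to 0.05 in 150 µl, in triplicate with shaking, and fill the outer wells with water.

Lysate assays are most useful for explaining a negative. Follow NADH formation at 340 nm with about 50 mM sorbitol and 1 mM NAD at pH 9, against empty-vector and no-substrate controls, and try NADP too. Activity without rescue suggests too little flux, the wrong cofactor or a product other than fructose.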